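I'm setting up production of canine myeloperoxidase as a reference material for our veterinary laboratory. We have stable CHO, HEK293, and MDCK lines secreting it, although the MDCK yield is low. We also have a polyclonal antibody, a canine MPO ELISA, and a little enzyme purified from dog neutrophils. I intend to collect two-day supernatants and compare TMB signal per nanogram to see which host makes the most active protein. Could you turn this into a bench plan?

The essential change is to have catalase present while the cells secrete. Cultures generate hydrogen peroxide, which destroys MPO activity without removing its ELISA signal. Each host inflicts a different loss, so your best enzyme could look worst, and nothing added afterward will restore it.

1. Grow each host away from light in complete medium with catalase. Retain serum and pyruvate, which scavenge peroxide. Set up matching cultures without catalase, plus untransfected hosts with it.

2. Test catalase doses around 0.5 µM, which is only a starting point. Adopt one concentration at which specific activity has stopped rising in all three hosts. Evidence for rescue covers few lines, so this also checks that it works for your canine enzyme.

3. Feed with fresh catalase medium at 24 hours. Assay the two daily harvests individually, or pool them the same way for every host.

4. Give each harvest 50 nM catalase and 1 mM PMSF, pellet the debris, and keep the supernatant at −80°C.

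5. If samples are too dilute, mix about 7 mL with an equal volume of pH 7.3 buffer containing catalase. Bind to 50 µL of SP-Sepharose, wash with 200 mM NaCl, elute with 1 M NaCl, and dialyze.

6. Coat high-binding plates with your antibody at 2 µg/mL, capture the MPO, wash thoroughly, and allow 30–45 minutes with TMB. Direct assay of medium fails because catalase removes the substrate peroxide and serum interferes.

7. Use fresh wells for the ELISA, as the activity reaction can damage antigen.

8. Prepare both curves from your neutrophil enzyme, starting with about 4–250 ng/mL for activity and 0.5–30 ng/mL for ELISA. Express results as 100 × active MPO / total MPO.

Look for protected values close to the neutrophil standard. A host that catches up with catalase was suffering peroxide damage. One that still lags at saturation may really make a different enzyme.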